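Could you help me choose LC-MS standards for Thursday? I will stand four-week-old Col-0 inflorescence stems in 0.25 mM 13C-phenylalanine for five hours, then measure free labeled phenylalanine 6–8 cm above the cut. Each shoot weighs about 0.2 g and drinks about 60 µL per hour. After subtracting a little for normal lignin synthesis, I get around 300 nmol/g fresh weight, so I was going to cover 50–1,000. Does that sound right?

Expect only a few nmol/g in that segment, well below your lowest standard.

Your uptake gives 60 µL/h × 5 h × 0.25 nmol/µL = 75 nmol, or 375 nmol/g. That is only a ceiling on the shoot's average. The solution first passes through the lignifying base, which appears to capture and consume phenylalanine from the xylem. Extra phenylalanine also seems to speed lignification, so subtracting the normal rate removes too little. Treating the remainder as free phenylalanine can overshoot the upper pool a hundredfold.

Start instead from the basal 2 cm, which should hold several tens of nmol/g at your dose, and divide by 20–30.

1. Cut the stems under water, leave the cauline leaves on, and supply the label in Murashige and Skoog medium.
2. Before Thursday, feed a few stems for the full five hours. Divide them into consecutive 2 cm pieces and rinse off surface label. Extract any leaves, flowers or siliques separately, since stem values may not predict them.
3. Prepare standards equivalent to about 0.2–100 nmol/g, centered near 3. Adjust them once you have run a pilot extract.
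4. Calibrate unlabeled phenylalanine into the tens of nmol/g, and calculate enrichment as labeled/(labeled + unlabeled). The unlabeled pool should be similar at every height, which tells you nothing about how far the label travels.
5. If you later want lignin flux, pool about ten basal segments per replicate at several times. Multiply the slope of labeled monomers against time by your own ratio of total lignin to released monomers, and compare doses before calling the rate native.

Capture by the base is an inference, and the size of the drop rests on limited evidence, so let your pilot settle the final range.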